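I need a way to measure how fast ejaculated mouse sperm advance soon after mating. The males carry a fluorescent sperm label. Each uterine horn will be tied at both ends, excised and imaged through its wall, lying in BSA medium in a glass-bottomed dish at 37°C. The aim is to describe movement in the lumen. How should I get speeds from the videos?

Fresh ejaculate, albumin and glass make me think of cells being caught by the apparatus and then counted as slow. In a slide chamber, most ejaculated mouse sperm do attach by the head despite BSA, probably because accessory secretions alter them, so a tested nonadhesive surface is needed there.

But that artefact requires contact. My sperm stay sealed inside the horn, with tissue between them and the dish. Any pauses against the uterine lining belong to the movement I'm describing, and coating the glass couldn't affect them.

I'll use the dish as supplied, correct for tissue drift, track the labelled cells and divide displacement by elapsed time.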